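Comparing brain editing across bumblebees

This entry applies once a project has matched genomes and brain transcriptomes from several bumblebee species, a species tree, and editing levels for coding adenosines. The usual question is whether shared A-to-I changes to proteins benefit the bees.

1. Retain edits restoring ancestral residues, because past tolerance of G also fits adaptation.
2. Call ancestral editing without the tested species, since substitution erases editing.
3. Bound strong (>10%) recoding sites preferring A: multiply strong synonymous sites by the recoding-to-synonymous ratio among weak (<5%) sites. Without adaptation, the remainder prefer G.
4. Multiply these classes by background nonsynonymous and synonymous A-to-G rates, respectively, and sum. Significantly fewer observed substitutions support adaptation collectively.
5. Vary species and ancestral calling rules separately, because cephalopod findings conflict and may not transfer.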